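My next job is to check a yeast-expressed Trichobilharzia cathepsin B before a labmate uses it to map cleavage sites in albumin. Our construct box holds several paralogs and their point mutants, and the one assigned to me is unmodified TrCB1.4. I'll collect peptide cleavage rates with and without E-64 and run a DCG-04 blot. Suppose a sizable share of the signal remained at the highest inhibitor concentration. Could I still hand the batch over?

A quick approval could leave my labmate mapping a contaminant's cuts and attributing them to TrCB1.4. I do remember that partial E-64 inhibition is compatible with real activity in TrCB1.6 after its missing catalytic cysteine is restored. That mutant has to be judged against its inactive parent.

My tube, though, holds unmodified TrCB1.4. It is naturally active, and E-64 inhibition and DCG-04 labeling are both valid tests for it. I have no reason to relax either one.

I'll preincubate matched aliquots with excess E-64 or vehicle, add Z-Phe-Arg-AMC, and compare the blank-corrected slopes. On the blot, I'll look for labeling at the mature enzyme's size. If substantial activity survives, I'll repeat with fresh E-64 in case our stock is at fault, and if it still survives, I'll purify another batch. I'll hand the enzyme over once it cleaves the peptide, is almost entirely inhibited and labels with the probe.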